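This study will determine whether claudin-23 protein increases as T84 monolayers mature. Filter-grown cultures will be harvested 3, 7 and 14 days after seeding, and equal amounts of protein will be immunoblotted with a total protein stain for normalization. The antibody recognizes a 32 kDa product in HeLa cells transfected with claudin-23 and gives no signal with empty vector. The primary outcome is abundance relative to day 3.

Band identity will be settled by depletion before any time point is quantified. A measurement box aligned with the HeLa product could miss the target entirely, because native claudin-23 in T84 cells can migrate at approximately 130 kDa. We will anticipate that position and treat 32 kDa as the monomer reference. As the precedent is limited, neither position will be accepted on size alone.

Gels and transfers will span 15 to 250 kDa, and membranes will be imaged intact. Non-silencing cultures will be compared with two independent knockdowns, all at day 14 and matched for confluence. Every band reduced by both knockdowns will qualify, with reduced junctional immunostaining as corroboration. Bands unaffected by effective depletion will be excluded.

For each qualifying band, background-subtracted intensity will be divided by total lane protein and then by the corresponding day 3 value. Lysis, reduction and heating will be held constant and reported with the apparent masses. Any qualifying high band will be described as knockdown-sensitive and consistent with an SDS-stable oligomer, with no claim about its subunits.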